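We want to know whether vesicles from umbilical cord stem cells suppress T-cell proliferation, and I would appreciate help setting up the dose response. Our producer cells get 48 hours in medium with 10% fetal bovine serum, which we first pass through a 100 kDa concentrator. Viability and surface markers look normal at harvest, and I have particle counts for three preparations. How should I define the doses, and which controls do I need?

Settle the producer medium before choosing doses. That concentrator removes most serum protein and much of its growth factor activity. Even with 10% serum, cord cells can become slower growing and less immunomodulatory within two days while viability and markers stay normal. Your curve could therefore describe vesicles from deprived cells.

1. Combine four volumes of serum with one of sterile 50% w/v polyethylene glycol (PEG) 6000. After a night at 4°C, centrifuge for 30 minutes at 1,500 × g and sterile-filter the supernatant. Expect similar particle clearance with several times more protein remaining.
2. Use it at 5%, equivalent to 4% original serum. Support is limited to that level and one stem cell type, so check 48-hour proliferation against 4% untreated serum. Also compare your present medium with 10% untreated serum.
3. If growth holds, make fresh vesicles and process cell-free medium identically. Base your dilution series on the conditioned count minus the cell-free count.
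4. Give the T cells matching volumes of the cell-free preparation, plus a PEG-only control, because residual PEG's effects on vesicle cargo and uptake are untested.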